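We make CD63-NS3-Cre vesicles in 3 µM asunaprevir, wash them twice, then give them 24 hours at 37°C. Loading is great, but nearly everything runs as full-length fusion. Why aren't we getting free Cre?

Most likely because asunaprevir blocks cleavage during production, and NS3 cleaves very little once vesicles are isolated, even over days at 37°C. Retained drug may contribute, but drug-free vesicles stall too, for reasons that are unclear, so more washing is unlikely to fix it.

Leave out both the drug and the warm incubation. Cleavage appears slow enough that some intact fusion reaches forming vesicles and releases its Cre there. Harvest at 48 hours, isolate at 4°C, and use the vesicles fresh or store them at −80°C. Run a small 3 µM culture to mark the uncleaved fusion, and one with unanchored Cre to measure passive loading.

Blot cells and vesicles, expecting free Cre at about 38 kDa plus any tags, with some fusion remaining. The yield may vary with construct and producer line, so score free Cre both as a fraction of total and per particle, since early cleavage can give a high fraction but poor loading. Check that it resists proteinase K unless detergent is added.

The other main possibility is a construct that can't cleave well, because of a mutation, an inaccessible cleavage site or a missing NS4A cofactor segment. Plenty of free Cre in the drug-free producer cells means the construct works. If it stays full length, sequence it, check for NS4A, and add flexible linkers around the site.

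If free Cre in the vesicles is still scarce, switch to a DnaB mini-intein modified for C-terminal cleavage, which can load more free cargo than NS3 and likewise gains nothing from warming afterwards. Lower asunaprevir doses (0.1, 0.3 and 1 µM), withdrawal before harvest and prolonged dialysis are unproven, so compare them against drug-free production and run a time course on an aliquot at 0, 6, 24 and 48 hours. Use low-bind tubes and some carrier protein, since dilute vesicles readily stick to warm plastic, and keep serine protease inhibitors out.

Test delivery separately on Cre reporter cells, as even free Cre usually needs a fusogen such as VSV-G or an endosomal escape enhancer such as chloroquine at about 50 µM, titrated for toxicity.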